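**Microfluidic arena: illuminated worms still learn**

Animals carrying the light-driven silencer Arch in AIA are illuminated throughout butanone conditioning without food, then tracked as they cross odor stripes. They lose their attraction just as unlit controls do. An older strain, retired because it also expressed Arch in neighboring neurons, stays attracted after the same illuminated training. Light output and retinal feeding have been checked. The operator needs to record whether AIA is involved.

**Action.** Bring the retired strain back before recording a negative. Its extra neurons may be the ones that compensate when AIA alone is inhibited. In that strain, drive sense and antisense Arch RNA from a second promoter overlapping in AIA. Confirm that tagged Arch disappears only there, and rerun illuminated training beside the unmodified strain.

**Interpretation.** Regained learning points to a circuit containing AIA, whatever the selective strain does. Support for this approach comes from histamine silencing, so verify that light alone is harmless. Weaker inhibition in the selective strain also remains possible.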